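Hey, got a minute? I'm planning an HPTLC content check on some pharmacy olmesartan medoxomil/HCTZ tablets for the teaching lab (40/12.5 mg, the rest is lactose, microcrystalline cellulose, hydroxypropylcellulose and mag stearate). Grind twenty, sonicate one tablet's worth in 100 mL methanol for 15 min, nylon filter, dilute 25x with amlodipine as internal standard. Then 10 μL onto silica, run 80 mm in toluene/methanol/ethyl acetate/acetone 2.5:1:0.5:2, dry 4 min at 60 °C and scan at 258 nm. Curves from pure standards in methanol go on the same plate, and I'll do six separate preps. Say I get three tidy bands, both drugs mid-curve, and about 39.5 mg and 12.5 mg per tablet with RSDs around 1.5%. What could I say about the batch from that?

Your dilution puts a nominal 160 ng of olmesartan medoxomil and 50 ng of HCTZ on each track, and you'd be reading both mid-curve against standards on the same plate. The results work out to 98.8% and 100% of label. With six preps at 1.5% RSD, the 95% confidence interval on each mean is roughly ±1.6%.

Since the standards are pure and the samples aren't, I'd ask whether anything else in the tablet could contribute to those bands. It would have to dissolve, run with a drug or the internal standard, and change the signal at 258 nm. Microcrystalline cellulose stays on the filter, along with most of the magnesium stearate. Some lactose and hydroxypropylcellulose will dissolve, but they should stay at or near the origin on silica in that solvent. None of the four absorbs appreciably at 258 nm, and after your dilution there are a couple of micrograms at most per track, too little to disturb the run. Standards in methanol are a sound comparison for this formulation.

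So you could say that the sampled tablets average about 39.5 mg olmesartan medoxomil and 12.5 mg HCTZ, with good repeatability. As you pooled twenty, that is an estimate of the batch's mean content, and the RSD describes your preparation and measurement. Both drugs agree with the label claim and sit comfortably within a typical 90–110% assay window.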